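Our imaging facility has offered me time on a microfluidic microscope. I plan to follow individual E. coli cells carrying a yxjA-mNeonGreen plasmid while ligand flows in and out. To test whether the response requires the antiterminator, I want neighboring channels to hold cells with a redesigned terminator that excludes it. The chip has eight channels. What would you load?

Load wild type, nonfluorescent cells and six mutants, with one, two or three pairs flipped across the stem from each end of the shared stretch. Flipping the entire stretch preserves complementarity but leaves yxjA on, and single-cell imaging will be just as misled as a bulk reading.

Should a mutant glow throughout, image it against wild type again after trimming the aptamer and upstream antiterminator strand from both. Brightness above the dim control identifies a leaking terminator, which is no reason to abandon your model. Continue with the fewest flips that keep cells dark through both phases.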